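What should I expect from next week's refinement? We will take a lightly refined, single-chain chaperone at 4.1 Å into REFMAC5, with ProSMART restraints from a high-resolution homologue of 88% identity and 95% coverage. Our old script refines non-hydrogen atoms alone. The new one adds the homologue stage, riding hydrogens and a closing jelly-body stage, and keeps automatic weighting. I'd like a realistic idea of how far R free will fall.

It is tempting to treat each of your additions as either helpful or neutral, particularly one that gives the model no more freedom. But anything included in the target can steer the refinement. Being free of parameters is no guarantee of being free of cost, and a small cost is easily hidden within a larger improvement.

Homologue restraints followed by jelly-body refinement typically lower R free by roughly 2–3 points. Riding hydrogens usually push the other way in REFMAC5 at worse than 3 Å, by about half a point and sometimes considerably more. That is an observed behaviour whose cause is unknown, and it may vary between versions. You would probably see a pleasing fall and never realise that part of the available gain was missing.

To get the full benefit, specify MAKE HYDROGEN NO throughout and stay with automatic weighting. Begin with 40 cycles under homologue restraints, with jelly-body restraints off, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Feed the output into a new run of 20 cycles, dropping the external restraints and setting jelly-body sigma to 0.01. With that protocol, 2–3 points is a reasonable expectation.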